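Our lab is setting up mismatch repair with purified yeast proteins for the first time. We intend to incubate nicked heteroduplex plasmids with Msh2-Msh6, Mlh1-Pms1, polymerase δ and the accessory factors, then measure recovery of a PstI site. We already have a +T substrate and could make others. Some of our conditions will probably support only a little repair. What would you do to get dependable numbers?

Your most important tube will contain everything except polymerase. PstI can nick an uncorrected +T site on the strand lacking the insertion. When Mlh1-Pms1 has cut the partner strand nearby, you get convincing fragments from unrepaired DNA. Leaving out the endonuclease or its activators hides this, which matters most in your weak conditions.

1. Treat covalently closed, supercoiled substrate with PstI alone. Nicked circles reveal single-strand cutting. Consider making a cytosine-cytosine substrate, which is much less susceptible, though not immune.
2. Run each condition with and without polymerase, holding Msh2-Msh6 and everything else constant.
3. Linearize, digest with PstI and determine 100 × fragments / (fragments + full-length linear DNA). Record both percentages. Their difference approximates repair requiring synthesis.
4. Establish mispair dependence using Msh2-Msh6(F337A), whose mispair binding is defective. Avoid subtracting a tube with no Msh2-Msh6, because losing the complex can increase polymerase δ strand displacement and overstate background.

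That increase does not occur in every system. You can check yours by asking whether omission gives more displacement than F337A does.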